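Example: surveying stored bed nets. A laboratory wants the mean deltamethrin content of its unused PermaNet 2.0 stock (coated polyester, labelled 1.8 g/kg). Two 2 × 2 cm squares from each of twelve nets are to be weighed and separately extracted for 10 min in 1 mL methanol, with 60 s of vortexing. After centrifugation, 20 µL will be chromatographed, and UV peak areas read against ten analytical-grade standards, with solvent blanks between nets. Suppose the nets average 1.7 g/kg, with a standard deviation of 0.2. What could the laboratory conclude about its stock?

If this survey gave a wrong answer despite good standards and clean blanks, I would look first at extraction, because neither control ever touches a net. Could ten minutes in methanol leave much deltamethrin behind? It would with polyethylene nets, where the insecticide is embedded in the fibre, but PermaNet 2.0 carries it in a thin surface coating that solvent can readily reach. Each square weighs roughly 12 to 16 mg and holds roughly 25 µg, far below what 1 mL of methanol dissolves.

The result also limits this worry. Incomplete extraction biases the reading downwards, yet it is already 94% of the label. For the true mean to exceed the customary tolerance of 25% either side, or 1.35 to 2.25 g/kg, recovery would have to be below about 76% and the stock substantially overdosed. That coincidence seems unlikely, although a loss of a few percent is plausible.

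Could the reading instead be falsely reassuring? Deltamethrin can convert to its much less active R-alpha isomer, which would be counted as parent if the peaks overlapped, and fresh standards might not reveal that. But it would have to make up over a fifth of the peak to put the true mean below tolerance. That needs both substantial conversion and a failure to separate the isomers, and nothing here points to that combination.

I would therefore accept the result. Treating the twelve nets as the independent units, the standard error is about 0.058 g/kg, giving a 95% confidence interval of about 1.57 to 1.83 g/kg. The laboratory can conclude that its stock averages about 1.7 g/kg, consistent with the 1.8 g/kg label and with no evidence of substantial loss in storage. That conclusion applies to the stock mean, since two small squares cannot certify an individual net.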